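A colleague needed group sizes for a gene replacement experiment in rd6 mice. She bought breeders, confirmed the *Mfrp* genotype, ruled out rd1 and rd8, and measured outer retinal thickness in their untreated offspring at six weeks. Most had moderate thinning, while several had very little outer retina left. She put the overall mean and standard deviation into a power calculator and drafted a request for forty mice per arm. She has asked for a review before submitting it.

Hold the request, because that standard deviation may mix two diseases. Purchased rd6 stock can carry *Pde6b* rd10, which exon 7 rd1 assays miss. Homozygotes lose the outer nuclear layer by six weeks, and replacing MFRP would not correct their defect. Sanger sequence exon 13 for c.1678C>T in the breeders and scanned offspring. Breed only from rd6 homozygotes lacking it, check their litters by OCT at four and six weeks for unexplained severe cases, and recalculate from those litters. If nobody carries rd10, investigate the thin retinas further before setting group sizes.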